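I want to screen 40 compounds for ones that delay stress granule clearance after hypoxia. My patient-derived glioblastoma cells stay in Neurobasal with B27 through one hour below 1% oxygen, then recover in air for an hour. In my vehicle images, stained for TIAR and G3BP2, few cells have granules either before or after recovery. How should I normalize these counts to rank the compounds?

Get induction working before you rank anything, because clearance cannot be measured when granules barely form. Neurobasal contains about 0.23 mM sodium pyruvate, which can prevent hypoxic granule formation. Antioxidant-free B27 would leave that pyruvate in place.

About an hour before hypoxia, rinse the cells into serum-free, pyruvate-free, high-glucose DMEM with glutamine, adding compound or vehicle. Treat normoxic controls identically. Remove half the medium just before gassing. An hour below 1% oxygen may then produce granules in most cells. Fix one set immediately, since granules dissolve within 15–30 minutes in air, and fix others at intervals over two hours.

At each recovery time, divide the percentage of positive cells by that treatment's percentage at time zero, and compare with vehicle. Flag compounds that suppress induction or cause granules in normoxia.

The evidence for pyruvate's effect is narrow, so first compare growth medium, pyruvate-free medium, and the latter with 1 mM pyruvate restored, each with and without hypoxia.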